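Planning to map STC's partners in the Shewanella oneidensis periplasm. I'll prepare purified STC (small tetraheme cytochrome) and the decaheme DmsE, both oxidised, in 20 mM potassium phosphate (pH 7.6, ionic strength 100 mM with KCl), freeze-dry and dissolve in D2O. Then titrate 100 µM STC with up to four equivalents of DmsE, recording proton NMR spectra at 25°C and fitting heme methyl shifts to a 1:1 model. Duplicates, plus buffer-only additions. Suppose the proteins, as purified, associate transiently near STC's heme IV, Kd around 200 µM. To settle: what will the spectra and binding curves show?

The first consideration is whether the proteins survive freeze-drying. To distort the titration, a substantial fraction would have to remain altered after dissolving. These cytochromes have covalently attached, bis-histidine-ligated hemes, so heme loss is implausible, and potassium phosphate shifts pH relatively little on freezing. Their paramagnetically shifted methyl signals are also very sensitive to ligand geometry, so damage would show in the starting spectra. Even a tenth of the DmsE becoming inactive would raise the apparent Kd by only roughly that proportion.

Next comes occupancy. With STC held at 100 µM and a Kd of 200 µM, the quadratic binding equation gives about 27% bound at one equivalent, 44% at two and 63% at four. Reaching 90% would take about nineteen equivalents. The planned range therefore gives clear curvature without a plateau, and the limiting shift must be fitted alongside Kd, using concentrations corrected for dilution.

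Exchange must also be fast for shifts to track occupancy. A rough association rate constant of 10⁷ to 10⁸ per molar per second implies dissociation at 2,000 to 20,000 per second. A 0.05 ppm shift at 600 MHz corresponds to only about 190 radians per second, so averaged peaks are expected. The complex, roughly 50 kDa against about 12 kDa for STC, will broaden them, but well-separated methyls should remain traceable among the growing DmsE signals.

The spectra should therefore show small, progressive shifts, probably hundredths of a ppm, largest for STC's heme IV methyls and accompanied by some broadening. The other hemes should move less or not at all, and buffer additions should have essentially no effect. The curves should bend smoothly to about 60% of the limiting shift and fit a 1:1 model with a Kd near 200 µM, consistent with transient docking near heme IV.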